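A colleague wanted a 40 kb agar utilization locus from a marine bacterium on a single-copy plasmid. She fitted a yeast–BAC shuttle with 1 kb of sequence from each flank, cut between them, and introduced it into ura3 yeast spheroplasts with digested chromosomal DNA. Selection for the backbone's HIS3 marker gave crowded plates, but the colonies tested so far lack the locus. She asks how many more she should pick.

Nothing on these plates distinguishes a captured locus from a vector reclosed by end joining, so empty circles can swamp the screen. More picking might succeed, but a few PCRs would let her select against them.

She should keep her arms and rebuild in this order: left arm, ADH1 promoter, short linker with a unique cut site, URA3, right arm. The familiar layout with homology between promoter and gene holds only about 130 bp, which would force her to use hooks that may capture nothing. Arms outside the cassette escape that limit and still recombine, although they sit back from the DNA ends.

After cutting the linker, she should transform with 0.1–0.2 µg of vector and 2–4 µg of digest, then select for HIS3 with 1 mg/ml 5-fluoroorotic acid. Reclosure restores URA3 and is lethal, whereas capture removes the cassette.

Experience with this layout is limited and comes from Streptomyces, so she should verify both ends and the middle by PCR and digest the recovered plasmids.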